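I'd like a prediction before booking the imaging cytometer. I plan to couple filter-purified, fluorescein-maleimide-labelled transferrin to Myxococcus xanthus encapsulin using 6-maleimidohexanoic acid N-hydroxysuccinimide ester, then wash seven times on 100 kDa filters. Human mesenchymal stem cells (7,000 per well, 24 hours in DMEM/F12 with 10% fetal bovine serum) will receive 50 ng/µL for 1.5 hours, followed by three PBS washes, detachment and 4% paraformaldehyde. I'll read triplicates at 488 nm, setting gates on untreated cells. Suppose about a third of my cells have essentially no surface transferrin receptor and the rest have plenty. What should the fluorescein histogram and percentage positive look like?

A receptor-rich cell meets roughly 5 to 10 nM particles, assuming shells of several megadaltons. Particles bearing several iron-loaded transferrins bind avidly, and bovine serum transferrin competes poorly for the human receptor. Internalisation takes minutes, so 90 minutes permits repeated uptake, and the internal cargo survives washing and detachment. Acidic endosomes dim fluorescein, but fixation and resuspension in neutral buffer largely remove that gradient.

A receptor-negative cell still drinks medium and may adsorb particles, which matters because an untreated gate counts any added fluorescence. Drinking a few tenths of a picolitre would deliver roughly a thousand particles, against plausibly tens of thousands or more through receptors. Serum and three washes limit sticking, and these cells have considerable green autofluorescence. Nonspecific uptake could nudge some negative cells over the gate, but it would have to be many times greater to merge the populations. Competition with excess unlabelled holotransferrin would measure that contribution.

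The chemistry deserves a brief check because native transferrin has essentially no free thiols, and both maleimide steps normally need them. Taking the transferrin as successfully labelled, its lysines remain available for the NHS ester, leaving the linker's maleimide to react with accessible or introduced thiols on encapsulin. Fluorescence migrating with the shell on a native gel would confirm coupling before booking. Residual free transferrin would mark the same cells, so it would affect a claim of particle delivery more than the predicted percentage.

The histogram should show two populations on a logarithmic axis, with about a third of cells at or slightly above untreated autofluorescence and two thirds in a broad, brighter peak with punctate intracellular signal. The positive fraction should be roughly 60 to 70%.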